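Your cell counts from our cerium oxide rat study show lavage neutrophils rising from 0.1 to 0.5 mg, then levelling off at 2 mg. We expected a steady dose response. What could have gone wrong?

Possibly nothing went wrong. My best bet is a real plateau, because neutrophil recruitment can approach its ceiling at these lung burdens, and 2 mg is a heavy dose for a rat. The top dose may also peak at a different time. I would first compare lavage protein, LDH and histology across the groups. If injury keeps rising while neutrophils level off, the extra dose probably arrived and the count has stopped tracking it.

The next possibility is that the top dose was poorly delivered. Cerium oxide is dense and agglomerates readily in saline, so a concentrated suspension can settle in the syringe or lodge in large airways. That would tend to flatten all the endpoints together. Lung cerium by ICP-MS is the best test, and should be about four times higher at 2 mg than at 0.5 mg. If it falls short, disperse the powder in water or dilute rat albumin, mix before each animal, and check the mass leaving the cannula.

Third, lavage may have undersampled the worst lungs, since swollen or plugged airways return fewer cells. Lower recovered volumes at 2 mg, with plenty of neutrophils in sections, would point to this. Tissue myeloperoxidase or neutrophil staining would then be the better measure.

My counts also deserve a check. Neutrophil percentages flatten well before absolute numbers do, so we should be plotting total neutrophils per rat. Free particles, clumps and ruptured cells can also distort top-dose counts. I would rescore those slides blind and look at the individual animals, since one or two failed instillations could flatten the mean.

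If delivery and recovery hold up, we should report the plateau as found. For another study, I would use 0.03, 0.1, 0.3, 1 and 2 mg, with an early and a later harvest, such as days 1 and 7, and reserve an unlavaged lobe for cerium and another for histology.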